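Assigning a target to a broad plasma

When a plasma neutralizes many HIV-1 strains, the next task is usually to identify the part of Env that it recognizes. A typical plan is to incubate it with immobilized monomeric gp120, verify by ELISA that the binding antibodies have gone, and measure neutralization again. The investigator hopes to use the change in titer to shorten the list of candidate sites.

The ELISA verifies only that gp120 binders were removed. Some broad plasmas pass that control, retain most of their titer, and still depend on the N332 supersite. Experience varies between laboratories, so look for this in your own material. A practical test compares matched wild-type pseudoviruses with mutants missing one or two supersite glycans. An ID50 reduction exceeding 2-fold in four or more backgrounds, preferably from several subtypes, indicates dependence. However little the beads remove, keep N332 on the candidate list and run the mutants.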